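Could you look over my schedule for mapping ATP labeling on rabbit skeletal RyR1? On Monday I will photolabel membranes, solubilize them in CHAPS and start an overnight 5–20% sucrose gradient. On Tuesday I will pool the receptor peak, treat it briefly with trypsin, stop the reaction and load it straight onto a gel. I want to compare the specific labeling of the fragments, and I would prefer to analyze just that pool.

Your trypsin goes in after the gradient, which makes that pool a suitable sample. Trouble arises when RyR1 is nicked before solubilization and centrifugation. Most of a heavily labeled 70-kDa C-terminal fragment then stays high in the tube, although the channel peak does not move, and the peak underrepresents that region. Your receptor makes the journey uncut, and all the pieces generated afterward go into the gel sample together.

I would carry out the work as follows.

1. Prepare two equal membrane samples on Monday. Include excess unlabeled ATP in one during photolabeling, then solubilize and centrifuge both in the same way.
2. Locate the full-length receptor on Tuesday and pool equivalent peak fractions from the two gradients. Save a little of each pool undigested, as a reference for the starting label.
3. Digest matched amounts with the same trypsin-to-protein ratio, time and temperature. Stop the reactions and add sample buffer directly to the whole mixtures.
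4. Run both digests and their undigested references on one gel. Record stain and label at exposures where the responses are linear.
5. Identify the labeled bands. N-terminal sequencing is a practical way to place them within RyR1 and to exclude any other ATP-binding protein in the pool.
6. For each fragment, divide label by stain and subtract the corresponding ratio from the excess-ATP sample. This gives specific labeling per unit protein. If you also want shares of the total, start from each band's competable signal and check their sum against the undigested lane, allowing for the amounts loaded.

There is no need to search the upper fractions for tryptic fragments, because those fragments will not exist until the spin is over. Keep your schedule and analyze the pooled peak.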